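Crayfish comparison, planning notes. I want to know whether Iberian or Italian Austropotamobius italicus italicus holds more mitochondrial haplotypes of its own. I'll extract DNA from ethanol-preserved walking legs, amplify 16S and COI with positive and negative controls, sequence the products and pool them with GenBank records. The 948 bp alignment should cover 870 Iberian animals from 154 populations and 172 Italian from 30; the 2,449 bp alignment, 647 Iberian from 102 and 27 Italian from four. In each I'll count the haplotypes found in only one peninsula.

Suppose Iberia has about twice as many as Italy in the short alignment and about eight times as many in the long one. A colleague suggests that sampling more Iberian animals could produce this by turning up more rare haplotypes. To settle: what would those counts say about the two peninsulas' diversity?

Let's follow one rare haplotype from stream to spreadsheet. It sits in a few crayfish in one headwater. Once a leg enters ethanol, its nucleases largely stop, and the sequence waits essentially unchanged through storage and extraction. During PCR an occasional copy acquires an error, but direct sequencing reads the majority. False singletons would have to be common to create these ratios, which is unlikely with clean traces, although GenBank singletons deserve a look. Our haplotype's big hazard came earlier, when somebody either visited its stream and caught its carrier or didn't.

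So we put effort beside yield. In the short alignment, Iberia has about five times the animals and populations, for twice the private haplotypes. In the long one, it has about 24 times the animals and 25 times the populations, for eight times the haplotypes. Could effort do all that? If the peninsulas were equally diverse and counts grew roughly as the square root of sample size, we would get ratios of about 2.2 and 4.9. A longer sequence exposes more singletons, making growth closer to linear, so eight is easily within reach. Thin Italian sampling also lets a shared haplotype pass as exclusively Iberian, and four populations can hardly represent Italy.

Can we just divide by animals? Italy then yields about 2.5 to 3 times as many private haplotypes per crayfish. But discovery slows as sampling grows, so that division favours the smaller sample and cannot establish that Italy is richer.

Our colleague is right, and these counts would not show that Iberia is more diverse or holds more haplotypes of its own. We should repeatedly subsample Iberia to 30 populations and about 172 animals for the short alignment, and four populations and about 27 animals for the long one, recalculating private haplotypes each time and comparing accumulation curves. Iberia's lead will probably shrink sharply and may vanish or reverse. The long alignment needs more Italian populations before it can support a comparison of peninsulas.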